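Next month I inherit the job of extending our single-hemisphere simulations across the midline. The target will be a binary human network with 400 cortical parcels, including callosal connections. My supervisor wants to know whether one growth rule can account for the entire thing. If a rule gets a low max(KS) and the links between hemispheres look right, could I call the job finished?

I couldn't, because whole-brain human models also combine good scores with poor placement. Some recover interhemispheric edges well, so a convincing set of callosal links won't tell me about long connections inside either hemisphere. Nor will max(KS), which only asks whether degree, clustering, betweenness and length are distributed realistically.

My main table therefore needs recovered real edges and false generated edges, both as fractions, in bands below 30, 30–90 and above 90 mm. I'll keep within-hemisphere and crossing edges apart so that one can't mask the other. Next to that goes the Spearman correlation of parcel degrees, to catch displaced hubs. All of it comes from 100 runs per fitted rule on our 400 parcels at the true edge count.

For context I need a distance-only fit and a random-similarity fit built from 20 maps, averaged over neighbors five times. I also need between-person max(KS), Jaccard index and degree correlation at our resolution and density.

I'll tell my supervisor that a low-scoring rule matches distributions, and reserve "accounts for the network" for one whose hubs and long within-hemisphere edges outdo the baselines and approach between-person agreement.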